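What do a malaria parasite and a fish embryo have in common? Gene editors expect repair templates matching DNA far from a cut to work poorly. In Plasmodium knowlesi, they yield surprisingly many edited survivors, probably because cut cells must use the template or die.

Microscopists, meanwhile, expect monomeric StayGold fluorescent proteins to outshine mNeonGreen, as they do when purified. In young zebrafish embryos they do not, and nobody knows why. Both forecasts assume that a new system behaves like the old.

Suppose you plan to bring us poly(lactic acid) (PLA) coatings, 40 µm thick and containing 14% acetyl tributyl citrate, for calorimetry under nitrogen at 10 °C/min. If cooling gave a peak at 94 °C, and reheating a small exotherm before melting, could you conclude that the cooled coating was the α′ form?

That reading imports a temperature boundary from another material, with neat PLA standing where the other organisms and purified proteins stood. It will favour neat PLA's answer, α′. If your crystals are really α, the smaller α′ melting enthalpy will exaggerate crystallinity by roughly 30%.

You could not conclude it. With polyethylene glycol as plasticizer, α can form below 100 °C, while minor α′ appears only on reheating and produces that exotherm. Your citrate needs its own check. Book X-ray patterns after cooling and during reheating, when fresh α′ should appear as low-angle shoulders on α reflections. Assign each step accordingly, using about 105 J/g for α or 81 J/g for α′ at 94 °C.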